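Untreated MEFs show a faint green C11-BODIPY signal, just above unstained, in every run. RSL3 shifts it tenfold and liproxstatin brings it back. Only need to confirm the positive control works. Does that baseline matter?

No, that baseline is expected, and your positive control works. A tenfold shift with RSL3 that liproxstatin reverses is just what you want to see.

Untreated cells stained with C11-BODIPY normally sit a little above unstained in the green channel. Some probe oxidizes during storage and loading, healthy cells have a low level of lipid oxidation, and the unoxidized dye can contribute a little green signal too. A faint signal that is consistent between runs needs no troubleshooting.

Keep your current staining conditions and instrument settings, and carry on with the experiment:

- Use stained, vehicle-treated cells as the reference for fold changes or gates, since unstained cells only show autofluorescence.
- Include RSL3 with and without liproxstatin in each run, at the dose and time that already work.
- Report median green fluorescence in live single cells, or the green to red ratio if you collect both, which helps correct for differences in loading.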